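A weakened component can deliver a strong output when it is abundant or its signal is amplified. An adrenaline receptor mutated to disconnect it from signalling, for example, still triggers a sizeable calcium response when overexpressed. Little reaches the cell surface, but that little is probably enough for so sensitive an assay.

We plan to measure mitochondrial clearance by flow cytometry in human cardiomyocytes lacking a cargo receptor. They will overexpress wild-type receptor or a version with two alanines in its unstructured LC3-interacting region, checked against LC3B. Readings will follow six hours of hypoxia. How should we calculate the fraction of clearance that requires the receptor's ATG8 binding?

The calculation needs a true zero, and a merely weakened baseline reads high.

- The alanine mutant matches the disconnected receptor.
- Untested ATG8 interactions match the surviving surface pool.
- Accumulated clearance matches the calcium signal.

Subtraction could therefore underestimate dependence. That is only a suspicion for this receptor, but in a transcription factor, two alanines can disrupt LC3B binding while sparing function and most other ATG8 partners.

Build a core-plus-flank deletion too, about −1 through +8 from the aromatic residue, and test both mutants against all six paralogs. Calculate (wild type − mutant)/wild type only for a mutant with normal abundance and mitochondrial targeting whose binding to every wild-type partner is strongly reduced.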